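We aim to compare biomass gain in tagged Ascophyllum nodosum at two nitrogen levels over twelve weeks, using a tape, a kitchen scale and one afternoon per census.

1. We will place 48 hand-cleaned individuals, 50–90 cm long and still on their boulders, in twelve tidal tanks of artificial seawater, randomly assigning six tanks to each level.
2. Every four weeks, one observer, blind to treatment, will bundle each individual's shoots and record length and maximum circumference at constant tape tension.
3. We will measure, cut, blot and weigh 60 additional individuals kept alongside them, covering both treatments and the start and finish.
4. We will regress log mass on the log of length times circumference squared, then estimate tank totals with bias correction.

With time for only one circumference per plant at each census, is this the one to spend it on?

A bundled Ascophyllum plant is roughly a spindle, so length times circumference squared should track its volume, and wet mass should follow. The question for me is where the tape best captures that bulk. Near the holdfast it would enclose a few old axes and miss most of the lateral growth. At a fixed height it would cross different parts of a 50 cm plant and a 90 cm one. The maximum follows the tissue wherever it is concentrated, and because girth changes slowly around its peak, slightly misplacing the tape should cost little.

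I do wonder about the air bladders, which add girth with little weight, and about receptacles swelling or dropping during the twelve weeks. If nitrogen changed either, the same dimensions could mean different masses in the two treatments. But the 60 weighed plants live alongside the others and cover both treatments at the start and finish, so a shift large enough to matter should show up in the calibration already planned.

The tape also squeezes the bundle as it measures, which makes the reading depend on the person pulling. Constant tension and one blinded observer deal with that. Bundling could knock off a few laterals, but four gentle handlings seem slight for a seaweed built for tides, and both groups get the same treatment. The boulders might carry microbes that consume some nitrogen, though random assignment gives me no reason to expect them to create a false difference. They also rule out simply weighing the tagged plants on a kitchen scale, which is a good reason to use the tape.

That leaves ordinary scatter. A small gain in one plant may be lost in prediction error, but following the same individuals should cancel some of their persistent quirks of shape, and summing within tanks should smooth things further. I expect a second girth would add little to a comparison resting on six tanks per level.

So yes, I am fairly confident that maximum circumference is the one to take, and I would go ahead as outlined.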